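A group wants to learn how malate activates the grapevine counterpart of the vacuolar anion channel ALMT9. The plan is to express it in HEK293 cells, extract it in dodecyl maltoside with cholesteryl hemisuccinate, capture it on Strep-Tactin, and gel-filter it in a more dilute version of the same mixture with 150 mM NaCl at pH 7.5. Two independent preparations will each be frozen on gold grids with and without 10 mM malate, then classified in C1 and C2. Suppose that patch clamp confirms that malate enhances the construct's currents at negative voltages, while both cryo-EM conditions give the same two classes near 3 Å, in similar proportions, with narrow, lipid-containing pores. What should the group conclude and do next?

The recordings show that the construct responds to malate in a membrane, while the maps show no detectable response after extraction. Together they do not establish that malate acts without a conformational change, or that the narrow pores represent physiological resting states.

Several explanations are weak. A defective construct conflicts with the currents, an accident of purification is unlikely to recur in two preparations, and classification in C1 makes it unlikely that imposed symmetry hid a major state. Too little malate is possible, but 10 mM is a substantial dose. The absence of voltage on the grid is more serious, since opening may need both malate and a negative potential.

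However, every sample also shares cholesteryl hemisuccinate, which need not stay in the micelle around the protein. It is an anionic amphiphile with a succinate group, and it could enter lateral openings, lodge in the pore, occupy positively charged sites meant for malate or pin cellular lipids in place. Gel filtration would not be expected to remove it, because the running buffer keeps supplying it. Near 3 Å, partly ordered sterol can be hard to distinguish from other lipid density. The patched channels never encountered this additive, so trapping could explain both the functional response and the reproducibly unchanged classes. This remains a hypothesis, but it is much easier to test than imaging under voltage.

The group should therefore report two probably nonconducting conformations in this detergent mixture and leave the mechanism open. Next, it should repeat the preparation with cholesteryl hemisuccinate omitted from extraction onward, freeze the intact dimer peak with and without malate, and compare pore densities and class proportions. A wider class favoured by malate would implicate the additive and offer a candidate activated state. Unchanged maps would shift suspicion toward retained cellular lipids or the missing bilayer and voltage.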